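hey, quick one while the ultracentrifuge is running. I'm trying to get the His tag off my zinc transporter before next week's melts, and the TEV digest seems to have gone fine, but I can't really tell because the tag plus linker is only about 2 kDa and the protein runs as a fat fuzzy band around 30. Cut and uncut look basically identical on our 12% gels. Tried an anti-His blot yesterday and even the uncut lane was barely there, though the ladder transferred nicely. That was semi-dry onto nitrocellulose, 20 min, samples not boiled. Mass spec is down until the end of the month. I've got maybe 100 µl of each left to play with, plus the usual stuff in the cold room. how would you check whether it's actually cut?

I'd do a small nickel pulldown. Mix 20 µl each of cut and uncut with about 10 µl of washed resin in your usual detergent buffer, with 20 to 30 mM imidazole. Dilute or desalt first if there's EDTA, much DTT or leftover elution imidazole. Give it 30 minutes in the cold, keep the supernatant, wash, and elute with 300 mM imidazole. Run equivalent amounts of input, unbound and eluate, unboiled. Cut protein should stay unbound while the uncut control binds.

Zinc transporters can stick to nickel through their own histidines, so if both bind, try 40, 80 and 150 mM steps and see whether the digest comes off earlier. Include a TEV-only lane too, since His-tagged TEV runs near 27 kDa and could pass for uncut protein.

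Your blot probably suffered from poor transfer, as membrane proteins can stay behind while the ladder moves. As a fallback, use PVDF and wet transfer overnight at 30 V in the cold, with 10% methanol and 0.02% SDS. Stain the gel afterwards to see what's left.

Before repeating it, spot 2 µl of uncut straight onto nitrocellulose and probe it. A strong spot points to transfer, and a faint one to the antibody or tag. If the pulldown works, scale it up to remove TEV and uncut protein before your melts.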